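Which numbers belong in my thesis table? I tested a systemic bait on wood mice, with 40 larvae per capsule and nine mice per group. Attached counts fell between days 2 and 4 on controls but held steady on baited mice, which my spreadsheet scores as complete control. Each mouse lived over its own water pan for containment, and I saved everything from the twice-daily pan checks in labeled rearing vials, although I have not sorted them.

Steady counts arise when killed larvae stay anchored and newly noticed larvae take the places of any that fed and fell. Many feeders are never seen at all. Your spreadsheet therefore tends to overrate the bait, and its 100% should stay out of the thesis, even with a footnote.

The answer is in your vials, provided collection ran from infestation until feeding ended. Sort each mouse's larvae into flat and replete. Find the mean replete count for controls (C) and baited mice (T), including zeros, and tabulate 100 × (C − T) / C. Rear the replete larvae for roughly eight weeks, and add the same calculation for nymphs.

You have nine replicates per group, so show how many mice yielded fed larvae. If you saved plasma, assay every baited mouse, as one light eater may be the source of all survivors. Finally, check that each control yielded replete larvae, compare the fractions of applied larvae accounted for, and label the result as laboratory efficacy.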